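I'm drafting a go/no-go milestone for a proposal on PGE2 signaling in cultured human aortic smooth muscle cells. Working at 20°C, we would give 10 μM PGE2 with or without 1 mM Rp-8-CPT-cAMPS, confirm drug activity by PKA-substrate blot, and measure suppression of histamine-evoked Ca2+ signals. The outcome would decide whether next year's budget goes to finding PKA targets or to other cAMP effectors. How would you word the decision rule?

A rule based on that comparison would send your money the wrong way. You would see reduced phosphorylation with undiminished suppression, and conclude that PKA is dispensable. Yet PGE2 acts substantially through PKA in these cells. This antagonist preserves the functional maximum even with 8-Br-cAMP, whose evoked phosphorylation it removes entirely.

Build the milestone from three separate expectations.

First, the antagonist should partly reduce PGE2-evoked phosphorylation. Count that only as evidence that the drug is active.

Second, it should make the cells about three times less sensitive to PGE2, with no loss of maximal effect. Measure suppression from ineffective through saturating concentrations in both groups. Report the plateaus and the potency ratio, 10^ΔpIC50, where ΔpIC50 is the untreated value minus the treated one.

Third, the virally expressed inhibitor peptide PKI should lower maximal suppression compared with an inactive mutant. Check delivery by looking for roughly halved VASP phosphorylation at 100 nM PGE2.

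Write the rule as: "We will pursue PKA targets if verified PKI expression reduces suppression by PGE2 relative to the mutant control."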